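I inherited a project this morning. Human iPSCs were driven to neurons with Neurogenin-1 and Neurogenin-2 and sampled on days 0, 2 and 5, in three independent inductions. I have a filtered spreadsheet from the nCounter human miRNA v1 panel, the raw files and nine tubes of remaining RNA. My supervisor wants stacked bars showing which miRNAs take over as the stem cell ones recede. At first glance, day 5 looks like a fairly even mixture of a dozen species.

These counts come from tagged miRNAs hybridizing to barcoded probes, so a species enters the total only if its own detection works. I'd expect plenty of miR-124 in these neurons, and v1 can miss it even when it dominates. My even mixture might be just the remainder. Leaving out a share f multiplies the rest by 1/(1 − f), which is fivefold if four fifths is missing. Renormalizing won't bring it back, and checking the tallest bars won't expose it.

First, I'll write down the miRNAs I expect on each day and find them in the probe list and raw files, since filtering may have removed the rows I need. miR-124 goes on the qPCR plate, along with any other expected species that is absent or near background.

Second, I need at least two anchors that both platforms quantify. miR-302a and miR-96 are candidates. They may change over time, but must be well above background wherever I use them, so I'll watch miR-302a on day 5. I'll add miR-9 and miR-103 as comparisons.

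Third, I'll normalize counts to the positive controls, run qRT-PCR on all nine tubes, and check that fold changes of detected miRNAs agree, using ΔΔCq with 5S rRNA.

Fourth, if qPCR finds abundant miR-124 that the panel missed, I'll compute anchor counts × 2^(anchor Cq − miR-124 Cq) for every tube and anchor. A target crossing threshold four cycles before a 5,000-count anchor would get 80,000 counts. If it proves scarce or properly tracked, I'll leave it alone.

Fifth, I'll replace the failed reading with the anchors' average and rebuild every total, share and rank. That segment gets labeled qPCR-derived.

Finally, I'll report the anchor spread and rank with each separately. I'm assuming similar reverse transcription, near-doubling per cycle and representative anchor probes, which matching fold changes can't fully establish. Exact percentages would require synthetic standards for target and anchors. The evidence for this gap is slim and its cause unknown, so I'd run synthetic miR-124 on the panel before blaming the probe.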